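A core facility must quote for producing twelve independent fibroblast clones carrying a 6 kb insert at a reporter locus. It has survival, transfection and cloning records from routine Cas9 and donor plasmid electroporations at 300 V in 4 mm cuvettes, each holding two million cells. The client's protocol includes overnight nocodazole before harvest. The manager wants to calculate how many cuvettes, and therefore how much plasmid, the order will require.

Each clone descends from a cell that passed several hurdles. Let N be cells per cuvette, s the fraction surviving, t the transfected fraction of survivors, k the correctly edited fraction of those, and c the fraction of edited cells recovered as clones. The expected yield is Y = N × s × t × k × c. The order needs at least 12/Y cuvettes, rounded up, at 20 µg plasmid each.

It is tempting to take s from the records and assume that nocodazole only raises k. However, overnight arrest sensitizes fibroblasts so much that 300 V can kill most of them, while k improves only slightly. Since the terms multiply, Y falls and the quote comes out too low. The terms must be measured under the intended treatment.

1. Arrest cells with 0.7 µg/ml nocodazole for 15 hours. Load two million in 250 µl Opti-MEM with 20 µg ethanol-washed plasmid from a stock near 2 µg/µl.
2. Apply two 10 ms square pulses, 10 seconds apart, at 225, 250 or 300 V. Field is voltage divided by gap, so 250 V lowers it from 750 to 625 V/cm, which should keep most cells alive.
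3. Obtain s the next day by dividing live pulsed cells by live cells in an equally seeded, arrested, unpulsed control. Measure t and choose the voltage that maximizes s × t.
4. Try raising k without the arrest. Pulse untreated cells on the routine program with 70 µg/ml nocodazole in the cuvette, plate drug-free and change the medium after 15–18 hours. Measure s and t here too.
5. Estimate k after about ten days, confirming both junctions by PCR and sequencing, and estimate c from pilot cloning. Quote from the route with the larger Y, with a margin.

Cuvette dosing may multiply apparent k by about four, but this derives from one reporter system and findings vary across labs. Verify it against matched DMSO before it enters the price.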